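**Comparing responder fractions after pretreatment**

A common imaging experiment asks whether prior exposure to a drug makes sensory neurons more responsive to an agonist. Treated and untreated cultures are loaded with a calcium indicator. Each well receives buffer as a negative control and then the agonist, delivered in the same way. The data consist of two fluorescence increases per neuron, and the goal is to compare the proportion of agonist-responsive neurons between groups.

A quick analysis can report that a sensitizing drug reduced responsiveness. If treated neurons become excitable enough to fire when liquid is added, their control measurements include true calcium signals. A threshold built from those measurements climbs until it rejects real agonist responses. Percentiles offer no escape, since the 99th falls among true signals once more than 1% of cells react. Applying the inflated threshold to both groups merely undercounts both.

The remedy is to limit how high the threshold can go. First establish a boundary, C, between the noise in pooled untreated buffer recordings and clear agonist responses, using constant imaging settings. Then score agonist responses in each well against

`threshold = min(buffer mean + 3 × buffer SD, C)`.

Score buffer responses against C alone, and present that fraction as a separate measure of mechanical sensitivity.

The rule has had limited validation, so vary C to test the conclusion. It requires well-separated noise and signal and can overcount in noisy wells. An antagonist control is still needed to attribute responses to the receptor.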